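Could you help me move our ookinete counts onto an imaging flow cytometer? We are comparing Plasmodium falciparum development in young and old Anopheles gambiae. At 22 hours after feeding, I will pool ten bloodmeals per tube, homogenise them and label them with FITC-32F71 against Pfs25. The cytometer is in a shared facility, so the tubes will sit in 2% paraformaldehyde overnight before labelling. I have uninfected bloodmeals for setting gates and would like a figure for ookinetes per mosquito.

The usual cytometry routine is to fix, stain and gate against negatives, but 32F71 apparently fails to bind ookinetes after paraformaldehyde. Both age groups could give empty gates despite abundant parasites, and your uninfected tubes would look perfectly correct.

Begin by dividing one known infected homogenate. Label one portion unfixed for 30 minutes at room temperature, and label another after your overnight fixation. Treat uninfected material likewise, and compare them under a microscope within containment. You can also try labelling before fixing, but treat that as unvalidated until it gives counts matching the unfixed portion. A shorter fixation needs the same check.

Until a suspension method passes, count on slides. Air-dry a measured fraction of homogenate on coated slides, fix for two minutes in ice-cold acetone, and apply 32F71. Divide the ookinete count by that fraction and by ten to get ookinetes per mosquito.

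Finally, dissect cage mates on day 10. If they carry many oocysts after blank early samples, the assay missed the parasites.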